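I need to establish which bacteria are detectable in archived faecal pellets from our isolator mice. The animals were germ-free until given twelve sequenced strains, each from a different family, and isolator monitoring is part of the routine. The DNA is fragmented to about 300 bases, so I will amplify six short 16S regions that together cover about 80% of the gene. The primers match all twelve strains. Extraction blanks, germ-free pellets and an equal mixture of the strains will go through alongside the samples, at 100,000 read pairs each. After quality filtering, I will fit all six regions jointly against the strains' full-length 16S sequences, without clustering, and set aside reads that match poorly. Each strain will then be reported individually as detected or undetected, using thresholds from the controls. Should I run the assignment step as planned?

Fitting reads to twelve references can only ever return those twelve names. In a conventional mouse that would be a serious flaw, because most of the community would be discarded or forced onto the wrong relatives. These animals, though, began germ-free, received known strains and lived in monitored isolators, so I have good grounds for treating the list as complete. A breach is possible, but an unrelated contaminant would collect among the poorly matching reads, where I could still find it.

Could one strain be mistaken for another? Short 16S regions often fail to separate close relatives, but each of mine belongs to a different family, and six regions provide many distinguishing positions. Joint fitting lets the informative regions resolve any ambiguous ones. Chimeras between such distant sequences should mostly fit badly, and clustering would add nothing when the true sequences are already known.

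A strain could also be present and fail to amplify. The primers match all twelve, however, and short amplicons suit DNA broken to about 300 bases. If one region performs poorly, five others remain, and the equal mixture will expose any strain that the workflow handles badly. Differences in lysis and 16S copy number would distort abundances, but matter much less for detection. With 100,000 read pairs, a strain contributing one template in ten thousand would give about ten reads, so calls near that level will be uncertain. Reporting it as undetected makes no claim that it is absent.

False positives from reagents, diet or reads leaking between samples are what the blanks and germ-free pellets measure. Setting thresholds from those controls deals with them directly. A broad database would mainly introduce near-identical references that compete for reads whose source I already know.

I am confident that the method suits this community, and I will run the assignment as planned. As it runs, I will record the fraction of reads set aside for each sample, and identify those reads only if that fraction clearly exceeds the one from the mixture.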